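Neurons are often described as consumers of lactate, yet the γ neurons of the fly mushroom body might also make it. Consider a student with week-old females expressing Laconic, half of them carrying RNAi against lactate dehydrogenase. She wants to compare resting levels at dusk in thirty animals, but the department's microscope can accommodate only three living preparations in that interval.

She can collect all thirty at dusk. Although fixation might seem certain to erase a metabolite signal, Laconic retains relative differences. Brains are dissected promptly in PBS, held in ice-cold 4% paraformaldehyde for a uniform 30 to 45 minutes, rinsed, mounted and imaged with donor excitation. Knockdown should raise background-corrected YFP/CFP in the γ lobes, indicating less lactate and suggesting that the enzyme sustains their resting pool. The evidence is narrow and supports direction alone, so she should verify that brains bathed in 40 mM lactate before fixation give lower ratios than PBS controls.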